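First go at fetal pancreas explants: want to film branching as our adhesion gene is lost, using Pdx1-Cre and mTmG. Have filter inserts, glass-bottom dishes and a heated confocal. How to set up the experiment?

I'd grow E11.5 dorsal pancreatic buds on fibronectin-coated glass-bottom dishes, where they flatten enough to image well while still branching. E12.5 is easier to dissect for practice, but thicker. Filters at the air-liquid interface give robust growth but poorer optics, so keep those for endpoint staining or as a fallback if buds won't attach.

Coat the glass with 50 µg/ml fibronectin overnight at 4°C. Dissect in cold PBS, keeping the mesenchyme on because branching depends on it. Place each bud in about 150 µl of BME or DMEM/F12 with 10% serum, glutamine and antibiotics, and leave it undisturbed overnight at 37°C in 5% CO2. Top up gently to 2 ml once attached, then change the medium every other day. Expect branching over the next two to four days.

Start filming after about 24 hours, in phenol red-free medium. With a 10x or 20x objective, take stacks at 2 to 3 µm steps every 10 to 15 minutes for 24 to 48 hours, using minimal laser power. For individual cell movements, use 40x every 3 to 5 minutes for a few hours. You need humidity and CO2 as well as heat, so add 15 to 25 mM HEPES if there is no gas supply. Warm the stage for two hours beforehand to limit drift, and keep unimaged explants in the incubator to check for phototoxicity.

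Compare Cre-positive flox/flox embryos with Cre-positive flox/+ littermates, all carrying mTmG. Pick green buds at dissection, culture them separately and save tissue for genotyping. Aim for at least three litters, scoring tip number, epithelial area and cell detachment per embryo.

The main catch is timing. Pdx1-Cre acts early and often mosaically, and GFP doesn't prove your gene is deleted, so stain for the protein at the start and end. If it is already gone at E11.5 and you want to watch the loss itself, use Pdx1-CreER with roughly 1 µM 4-hydroxytamoxifen overnight in culture.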